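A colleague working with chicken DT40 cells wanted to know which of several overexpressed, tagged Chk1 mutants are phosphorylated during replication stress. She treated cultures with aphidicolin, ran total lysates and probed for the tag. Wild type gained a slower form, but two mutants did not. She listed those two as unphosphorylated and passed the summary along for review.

The usual approach is to score the shift against a wild-type control, but that control shows only that wild-type levels are detectable. A mutant with a smaller phosphorylated fraction can look unchanged. Both entries should read "unresolved" until she has enriched the protein and used a phospho-specific antibody.

She should prepare treated and untreated cells for both mutants, wild type, S345A and empty vector, harvesting when wild type responds strongly. A starting lysis buffer is cold 10 mM sodium phosphate pH 7, 150 mM NaCl, 1% NP-40, 10 mM EDTA, 50 mM NaF and 2 mM DTT, supplemented with orthovanadate and protease inhibitors. These cells need no bead-beating.

After low-speed clearing, she should rotate 10 mg of protein with mouse anti-tag antibody in 500 µL for one hour at 4°C, setting the antibody dose by checking depletion. A second hour with 50 µL of protein A beads follows. The beads are washed three times in lysis buffer and boiled for five minutes in 120 µL of 2× Laemmli buffer. Two 55 µL portions go on 8% gels, one for a phospho-S345 antibody validated on chicken Chk1 and one for rabbit anti-tag antibody.

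A reproducible induced phospho-band is positive regardless of strength. Its absence supports "no detectable S345 phosphorylation" only when recovery is similar to wild type, wild type responds, and the negative controls show no phospho-signal. Low recovery calls for a repeat, and other sites are not assessed.

Finally, she should compare the calls with checkpoint delay in cells lacking endogenous Chk1. A functional negative raises doubts about sensitivity, though function cannot substitute for the blot and may depend on overexpression. These conditions come from limited fission yeast work, so a dilution series of treated wild type should establish how weak a signal she can see.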